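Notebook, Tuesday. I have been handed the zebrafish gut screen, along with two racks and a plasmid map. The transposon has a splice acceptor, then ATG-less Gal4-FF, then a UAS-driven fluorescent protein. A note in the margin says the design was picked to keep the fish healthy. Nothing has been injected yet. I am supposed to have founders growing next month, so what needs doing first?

The missing ATG matters most. I will only get fusions at endogenous levels, and Gal4-FF may be too feeble there to give me a single line. Gal4-VP16 fusions have not shown the feared toxicity, so I will build that version as my default. The evidence covers just one backbone, so I will inject both, using about 25 pg of plasmid with and without 25 pg of transposase mRNA, and compare them on day three at identical settings. If Gal4-FF is dimmer, it gets no rack space, because extra founders may never compensate.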